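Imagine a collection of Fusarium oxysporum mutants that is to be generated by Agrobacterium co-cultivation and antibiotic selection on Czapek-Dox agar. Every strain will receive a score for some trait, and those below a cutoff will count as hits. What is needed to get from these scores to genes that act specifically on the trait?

A hit passes two filters. The first is forming a colony on a selection plate. Although that plate is minimal medium, mutants can pass and later prove barely able to grow on it alone. Their frequency in the collection, f, cannot be assumed to be zero.

The second filter is the cutoff. If these mutants fall below it with probability p, they contribute f × p hits per strain screened. Dividing by the overall hit rate h gives their share of hits, f × p / h. Thus, if they score ten times as often as the average strain, they become ten times as common among hits.

Neither filter establishes independent growth, so measure it directly. From bacteria-free, single-spore cultures raised on rich medium, prepare washed conidia of each hit and the parent at 10^7/ml. Put well-separated 2 μl spots on potato dextrose agar and plain Czapek-Dox without antibiotic, and compare colonies after 7 days at 25°C. Where a hit lags, keep nutrition or general growth open as an explanation. Where it matches the parent on both, set auxotrophy aside and confirm the gene by complementation.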